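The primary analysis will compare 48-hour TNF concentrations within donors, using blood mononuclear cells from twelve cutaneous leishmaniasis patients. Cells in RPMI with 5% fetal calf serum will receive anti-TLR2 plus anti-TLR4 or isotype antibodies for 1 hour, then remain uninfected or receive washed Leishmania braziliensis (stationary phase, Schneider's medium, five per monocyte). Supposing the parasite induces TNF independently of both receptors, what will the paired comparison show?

The paired comparison should show no systematic reduction in TNF with receptor blockade. Infected cultures will produce more TNF than uninfected cultures, and the ratio of blocked to isotype-treated infected cells should scatter around one across the twelve donors. If the parasite signals through neither TLR2 nor TLR4, the antibodies leave its route to TNF intact, and pairing removes the large differences in output between patients.

Contaminating endotoxin could in principle add a TLR4-dependent component that the antibodies would block. To be mistaken for a parasite effect, though, it would have to arrive with the inoculum in a stimulating amount. Washing dilutes carried-over Schneider's medium by orders of magnitude, and nothing suggests heavy contamination to begin with. Endotoxin in the RPMI or serum would also reach the uninfected wells, where it would appear as raised, blockable background. Similar TNF induction under both antibody treatments will therefore be read as consistent with a response that does not require TLR2 or TLR4.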